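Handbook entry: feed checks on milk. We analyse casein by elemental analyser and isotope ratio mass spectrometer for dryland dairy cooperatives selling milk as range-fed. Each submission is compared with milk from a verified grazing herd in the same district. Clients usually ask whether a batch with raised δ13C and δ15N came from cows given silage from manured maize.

Dry rangeland often carries wild C4 herbs, whose δ15N can exceed that of accompanying C3 herbs by some 1–5‰ according to species. An honest grazier's milk can therefore be high in both values.

1. Sample both plant types together on unmanured range, because climate shifts baselines. Calculate the diet-weighted C4 minus C3 difference, D. Use 2.3‰ provisionally, and only for pasture resembling semi-arid northern China's. Perennial C4 swards need separate measurement.
2. Derive both herds' C4 fractions from δ13C. Convert these to nitrogen shares where forage protein differs, since richer plants supply more nitrogen.
3. Subtract D × (batch share − reference share) from the δ15N difference. This essential step removes what grazing alone predicts.
4. Propagate errors in D, diets and means, testing 1–5‰, zero and negative offsets. Published findings vary, so verify D locally before reporting.
5. Report residuals indistinguishable from zero as compatible with wild forage, without excluding silage. Follow up clearly positive ones with feed samples, because drought, dung on pasture and physiology also raise δ15N.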